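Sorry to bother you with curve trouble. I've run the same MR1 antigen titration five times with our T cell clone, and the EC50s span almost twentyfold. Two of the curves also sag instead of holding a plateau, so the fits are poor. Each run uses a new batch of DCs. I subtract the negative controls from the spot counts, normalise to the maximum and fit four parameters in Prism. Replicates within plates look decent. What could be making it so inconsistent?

DC batch variation is my first suspect, probably exaggerated by the fitting. Good replicates argue against pipetting noise.

- DC batches differ in antigen uptake and presentation. Freeze one large batch in single-use vials and standardise the culture day and viable cell number.
- Sagging tops distort both normalisation and EC50. Inspect those wells. A dark, merged lawn means undercounting, so use fewer clone cells, around 500 to 2,000. Sparse spots suggest toxicity or overstimulation, so check viability and matched vehicle, and lower the top dose.
- If your negative control is dose-matched MR1/6-FP, subtracting it could create the sag, because it can stimulate at high doses with DCs. Plot its raw counts separately, and subtract only wells containing DCs and clone without reagent.
- Antigen may be losing potency, especially free 5-OP-RU, which decays quickly in water. Use single-use aliquots from −80 °C and dilute just before adding.
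- Clone sensitivity changes with time since restimulation. Use one frozen bank, rested overnight.

First, refit your existing data as net counts over untreated cocultures without normalising, omitting any doses that still clearly sag by one stated rule. If the EC50s converge, much of the problem was analysis. If no plateau remains, use the dose giving a fixed spot count instead.

Then run two or three DC batches side by side with the same clone and antigen dilutions. Separated curves implicate the DCs, while matching curves point to antigen or clone handling. If you need different donors, include a reference titration on every plate and report relative potency. A remaining two- to threefold spread is ordinary.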